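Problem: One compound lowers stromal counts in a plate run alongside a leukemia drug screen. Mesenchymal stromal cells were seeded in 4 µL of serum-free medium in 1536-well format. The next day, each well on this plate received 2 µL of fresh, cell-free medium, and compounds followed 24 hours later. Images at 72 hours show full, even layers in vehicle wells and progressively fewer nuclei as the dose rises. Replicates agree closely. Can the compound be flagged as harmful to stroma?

Yes, analyze the plate as usual. Stromal counts can mislead when primary leukemia cells arrive in fresh serum-free medium and make the monolayer peel and clump, which is why those cells are suspended in stroma-conditioned medium. This plate received only cell-free medium, so that trigger is absent, and the full vehicle layers are what you would expect. There is no reason to repeat it with conditioned medium. Divide each count by the vehicle mean, fit the dose-response curve, and flag the compound as reducing stromal cell numbers at those concentrations.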